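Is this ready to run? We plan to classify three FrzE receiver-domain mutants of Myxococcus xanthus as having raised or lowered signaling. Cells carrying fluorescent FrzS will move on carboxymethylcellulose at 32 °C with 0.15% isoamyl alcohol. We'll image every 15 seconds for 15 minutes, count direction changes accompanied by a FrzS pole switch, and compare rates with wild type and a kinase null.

Most people would worry about stick-slip movements passing for reversals, but requiring a pole switch takes care of that. My concern is that you are reading signal strength from a switching rate, at one strong stimulus, in strains that may have lost an inhibitor.

A switch need not flip faster the harder it is driven. When a pathway has no brake and receives a large input, switching can shut down, probably because there is too much signal. Both extremes of activity then look alike.

The FrzE receiver domain is such a brake, and 0.15% is about where wild-type reversals plateau. Mutants lacking this inhibition reverse more than wild type up to roughly 0.075%, but nearly stop at higher doses. Yours could land beside the kinase null, and you would report an inhibitory domain as a required activator.

So change the plan to allow for a phenotype that inverts with dose. Run every strain, including the null, at 0, 0.03, 0.06, 0.075, 0.09 and 0.15%. Find the crossover in your own data and compare strains on both sides, without forcing a saturating fit. For any mutant whose reversals collapse, weaken the pathway by deleting the amplifier FrzZ, and include the frzZ single mutant for comparison. If signal was lacking, there should be no rescue. If it was excessive, high-dose reversals should return to the single mutant's moderate rate.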